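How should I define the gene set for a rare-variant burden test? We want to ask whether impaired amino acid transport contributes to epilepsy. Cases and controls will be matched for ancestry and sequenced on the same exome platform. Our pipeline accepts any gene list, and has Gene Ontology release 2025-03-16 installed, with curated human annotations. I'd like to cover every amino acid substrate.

Best answer: Population stratification is the first thing most reviewers would raise, and your ancestry matching addresses it.

Covering every substrate means gathering many subcategories under one parent. That is only as reliable as the parent-child relationships, which the evidence for individual entries never examines. An intruding group is especially harmful when it has its own connection to the outcome.

That applies here, since variants in ionotropic glutamate receptor genes such as GRIN2A cause epilepsy. A simple descendant query would include that family and could produce a real excess of variants that you would wrongly attribute to transport.

Don't assume that GO's is_a links are all correct. In your release, glutamate-gated ion channels (GO:0004970) sit below amino acid transmembrane transporter activity (GO:0015171), even though what they let through is inorganic ions. Export GO:0015171 and its descendants with definitions and directly annotated genes. Accept a term only if it implies that the amino acid crosses the membrane, and delete the whole GO:0004970 branch. Build the list from direct annotations to accepted terms, since propagated files may already contain the mistake. Review it by family, and fix it before looking at the variants.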